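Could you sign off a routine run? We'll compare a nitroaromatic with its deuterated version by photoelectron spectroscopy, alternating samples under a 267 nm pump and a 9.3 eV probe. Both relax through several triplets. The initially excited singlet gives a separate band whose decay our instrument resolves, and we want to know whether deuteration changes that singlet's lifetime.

Laser drift is the usual worry in such comparisons, but alternating the samples covers it.

You do have a selective detector watching a target that changes form, so some forms could go unrecorded. Geneticists likewise lose track of tagged transcripts when splicing removes the stretch their primers recognise. In nitroaromatics, a slow triplet can go missing, probably because its deep hole puts the corresponding cation state beyond the probe.

That may well happen here, but it misleads only if your conclusion involves the later steps. You're timing departure from a singlet with its own visible band. That band decays at the same rate whether or not you can see where the population goes.

Run it as planned. Fit each singlet decay convolved with the instrument response, and compare the lifetimes against the scatter between scans.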